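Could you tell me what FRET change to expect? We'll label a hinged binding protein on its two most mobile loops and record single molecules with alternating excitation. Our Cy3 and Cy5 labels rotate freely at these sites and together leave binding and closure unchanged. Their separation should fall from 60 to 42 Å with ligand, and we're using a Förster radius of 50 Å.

Incomplete labelling is what most people would ask about, but alternating excitation lets you exclude molecules lacking either dye.

You are also putting reporters where the protein moves, and a reporter can obstruct the motion it is meant to follow. With two whole fluorescent proteins, I would start at the termini, even adjacent ones, because loop insertions can perform poorly, probably by upsetting folding or closure.

That problem needs a load that the sites cannot accommodate. You have small dyes, which these sites tolerate in the very combination you'll use. Their free rotation also justifies the usual calculation from distance.

So keep the loops and use E = 1/[1 + (r/R0)^6]. Expect a corrected efficiency near 0.25 for the open form and 0.74 for the closed form, with molecules shifting into the higher population as you add ligand.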